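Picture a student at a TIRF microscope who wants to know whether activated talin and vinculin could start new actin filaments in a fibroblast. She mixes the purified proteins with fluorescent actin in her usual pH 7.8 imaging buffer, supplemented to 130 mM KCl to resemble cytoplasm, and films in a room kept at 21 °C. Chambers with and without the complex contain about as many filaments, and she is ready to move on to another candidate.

An actin biochemist would spot that only her salt resembles a fibroblast. Her chamber is cool and alkaline. Salt screens electrostatic binding, and under those conditions it can erase nucleation by this pair. Warmth and lower pH favor actin assembly, plausibly giving the complex more nuclei to stabilize. Her movies may therefore be a false negative.

She should set all three together, starting at 37 °C, pH 7.0 and 100 mM KCl. That means adjusting the pH warm, heating both stage and objective, and measuring the temperature in the chamber. She then counts filaments per area at matched times for actin alone, each protein and the complex, using less actin if the fields get crowded.

She also needs a set at 25 mM KCl, pH 7.8 and 20 °C, where an active complex should nucleate readily. If both sets are negative, she should suspect the preparation or its activation. If the warm set is positive, she can step toward 150 mM KCl, since activity above 100 mM is unestablished. Any claim about fibroblasts also requires a repeat with profilin, which greatly reduces this nucleation.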